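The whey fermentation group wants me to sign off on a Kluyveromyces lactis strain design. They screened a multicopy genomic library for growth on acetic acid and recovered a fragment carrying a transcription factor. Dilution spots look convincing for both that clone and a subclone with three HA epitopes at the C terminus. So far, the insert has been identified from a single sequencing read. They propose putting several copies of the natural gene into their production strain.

They intend to install a protein that may never have been on their plates. One read identifies the locus but leaves the far boundary unknown. If that boundary falls before the stop codon, the factor ends in whatever the backbone encodes. The HA version offers little reassurance, because an epitope could disrupt the terminus similarly. Natural copies might then provide no protection at all.

Before approving, I want both junctions sequenced and the predicted protein written out through its actual stop. Above all, I want the intact wild-type gene, free of tags and flanked by its own promoter and 3′ UTR, in the screening vector. We'll spot that, both earlier plasmids and empty vector together on acetic acid.

Equal protection would support the copy-number plan. Without it, I'll have the library allele remade and a different tail added to the whole factor, with identical control regions. If both protect, the design should specify a modified allele.

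I don't know how common this is, particularly in this yeast, but one extra plasmid lets us check our own case.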